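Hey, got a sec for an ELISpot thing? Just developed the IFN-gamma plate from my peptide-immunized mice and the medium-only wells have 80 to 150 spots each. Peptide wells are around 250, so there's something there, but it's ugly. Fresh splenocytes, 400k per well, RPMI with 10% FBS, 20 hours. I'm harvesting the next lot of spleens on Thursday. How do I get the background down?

I'd suspect the FBS first, especially if your immunizations involved anything containing serum. For Thursday:

1. Switch to serum-free ELISpot medium or a pretested FBS lot.
2. Process spleens quickly and gently, filter, and wash twice to remove debris and carried-over cytokine.
3. Plate 200k as well as 400k in triplicate, since crowding raises background.
4. If you boosted within the past week, cells may still be activated, so consider waiting until 10 to 14 days after the boost.

Run old and new medium side by side, with a naive spleen and no-cell wells, and match DMSO to your peptide wells. Background only in the old medium implicates serum, while background only in immunized mice suggests activation in vivo. If no-cell wells have spots, filter your detection antibody and substrate.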